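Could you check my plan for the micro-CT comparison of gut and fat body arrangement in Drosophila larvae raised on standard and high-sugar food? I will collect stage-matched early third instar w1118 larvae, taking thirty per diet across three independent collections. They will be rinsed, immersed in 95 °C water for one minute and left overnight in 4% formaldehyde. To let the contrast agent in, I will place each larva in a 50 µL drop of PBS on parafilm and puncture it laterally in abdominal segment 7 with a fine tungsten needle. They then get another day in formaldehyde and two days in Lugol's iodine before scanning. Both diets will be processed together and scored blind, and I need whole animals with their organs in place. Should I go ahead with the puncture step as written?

The worry with puncturing a larva is that it is a pressurized bag. In a living animal, the body wall muscles squeeze the haemolymph, so a small hole can push out a loop of gut and drag the fat body after it. That would be serious for you, because arrangement is the very thing you are scoring.

But that kind of herniation needs contracting muscle and contents that can flow, and by the time your needle goes in, you should have neither. An early third instar is well under a millimetre thick, so water at 95 °C heats it through within seconds. A full minute kills the muscle and coagulates the tissue proteins, and the night in formaldehyde adds crosslinking wherever it gets in. Even if the intact cuticle keeps much of that first fixative out, the heat has already set the interior, and your second fixation follows once there is an opening.

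The drop of PBS doesn't trouble me either. It keeps the animal from drying while you work, and cooked membranes are unlikely to sustain the osmotic gradient needed to build pressure again. The needle could nick whatever lies directly beneath it, but a lateral hole in segment 7 is behind most of the midgut coils, and I would expect a small local mark rather than a shift of whole organs.

I also considered whether the step could treat the diets differently. High sugar slows development and can change body size and fat body texture. You are matching by stage, though, and placing the hole by segment, so it lands in the same anatomical position whatever the size. Two days in Lugol's should be ample for iodine to travel a few millimetres in either group. Some shrinkage from heat and iodine is likely, but it would not come from the puncture, and joint processing and blind scoring keep the comparison as fair as it reasonably can be.

So yes, go ahead with the puncture as written. I am confident in it because you set the organs in place before you open the cuticle.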